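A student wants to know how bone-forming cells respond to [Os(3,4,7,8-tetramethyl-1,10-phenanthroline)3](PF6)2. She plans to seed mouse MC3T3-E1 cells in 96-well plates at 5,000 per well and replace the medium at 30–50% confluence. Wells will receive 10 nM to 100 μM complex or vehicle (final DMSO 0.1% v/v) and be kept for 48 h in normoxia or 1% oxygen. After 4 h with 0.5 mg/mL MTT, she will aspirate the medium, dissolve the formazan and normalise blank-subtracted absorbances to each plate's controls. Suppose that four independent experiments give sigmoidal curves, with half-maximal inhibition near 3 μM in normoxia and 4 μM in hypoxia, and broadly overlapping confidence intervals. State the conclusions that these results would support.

The first consideration is whether DMSO contributes to the inhibition. At 0.1% it is generally well tolerated for 48 h, and every well receives the same amount. Normalising to vehicle controls on each plate accounts for any small solvent effect at either oxygen level, and a constant solvent concentration cannot generate a sigmoidal dose response.

The complex also absorbs visible light, but at 3–4 μM it would contribute roughly 0.01 absorbance units or less, and aspiration removes most of that. This is too little to move the midpoints appreciably.

More relevant is that MTT reduction reflects both cell number and metabolism. A lipophilic cation could suppress metabolism before killing cells, which affects how the inhibition is described without making it an artefact.

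The results support concentration-dependent inhibition of MC3T3-E1 metabolic viability after 48 h, with an IC50 of about 3–4 μM and no detectable difference between normoxia and 1% oxygen. They provide no evidence of hypoxic selectivity or protection, although a modest difference remains possible. Distinguishing cell death from slower growth or reduced metabolism would require cell counts and a membrane-integrity assay.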